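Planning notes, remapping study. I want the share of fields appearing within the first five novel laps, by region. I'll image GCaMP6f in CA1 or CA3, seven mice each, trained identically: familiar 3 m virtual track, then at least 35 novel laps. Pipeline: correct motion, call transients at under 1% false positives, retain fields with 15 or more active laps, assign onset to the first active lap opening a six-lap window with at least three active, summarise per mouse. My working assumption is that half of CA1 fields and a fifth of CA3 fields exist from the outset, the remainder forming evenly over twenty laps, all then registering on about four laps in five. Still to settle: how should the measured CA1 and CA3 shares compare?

Let's start with the true shares. Five laps cover a quarter of the twenty-lap formation period, so CA1 has 50% plus a quarter of 50%, or about 62%. CA3 has 20% plus a quarter of 80%, or 40%. Our pipeline would have to distort a gap of roughly 22 points to change the comparison.

Could the three-of-six rule do that? A field active on 80% of laps needs only two more active laps among the five after its first, which happens over 99% of the time. Onset is therefore almost always the first active lap, on average about a quarter of a lap late. Fields present from the outset essentially all register by lap five, while a few forming on laps four and five slip past it. We lose roughly one point in each region. To manufacture a difference, the rule would need much lower reliability in one region, and we have assumed the same in both.

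Next we check whether late fields run out of laps. Collecting 15 active laps takes about 19 laps at this reliability. In a 35-lap session, a field forming on lap 15 has 21 available and passes roughly 90% of the time, one forming on lap 18 passes half the time, and one forming on lap 20 passes about 14% of the time. Altogether we lose roughly 14% of the gradually forming fields, which is 7% of all CA1 fields and 11% of all CA3 fields. That shrinks the denominators and raises both early shares by about five points, barely touching the gap.

We should therefore measure a clearly higher share in CA1, roughly 66% against 44% in CA3 with 35 laps, approaching 62% against 39% in longer sessions. The planned pipeline preserves the expected difference of about 22 points, and we can use it as it stands.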